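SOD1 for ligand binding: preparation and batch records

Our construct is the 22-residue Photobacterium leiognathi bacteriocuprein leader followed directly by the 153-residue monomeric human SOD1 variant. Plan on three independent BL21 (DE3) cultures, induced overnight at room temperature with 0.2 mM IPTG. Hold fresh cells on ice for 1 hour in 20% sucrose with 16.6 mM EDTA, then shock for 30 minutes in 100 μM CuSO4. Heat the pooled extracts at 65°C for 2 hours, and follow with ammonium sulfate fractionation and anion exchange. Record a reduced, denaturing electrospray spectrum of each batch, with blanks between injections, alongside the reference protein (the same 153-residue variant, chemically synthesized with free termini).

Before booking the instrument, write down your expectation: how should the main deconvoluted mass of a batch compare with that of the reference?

The largest possible difference is a retained leader, which would add roughly 2.3 kDa. For that to be the main peak, most of the recovered protein would have to escape cleavage. This leader is a natural bacterial export signal that E. coli signal peptidase can remove, and your construct puts SOD1 directly after its cleavage site. Osmotic shock also selects for soluble periplasmic protein, leaving precursor largely in the cytoplasm or membrane. Cleavage exposes a free amino terminus, with no initiator methionine or acetyl group, just as in your reference.

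The extraction reagents could also add mass. Copper can oxidise SOD1 histidines, giving 16 Da increments, but modifying most molecules would take a sustained supply of peroxide or reductant, and you add neither. Sucrose is nonreducing and hydrolyses very little near neutral pH, so glycation at 162 Da should be negligible. EDTA and copper change the metal loading, but the metals dissociate on denaturation, while sulfate adducts should disappear with chromatography and desalting. Reduction puts both proteins in the same disulfide state.

The two hours at 65°C could cause some deamidation, particularly at the Asn26–Gly27 sequence, adding 0.98 Da. Affecting most molecules would require rates like those of an unstructured peptide at neutral or alkaline pH. The metal-loaded, folded protein that best survives heating should react more slowly, so a minor population is more likely. An ordinary intact spectrum would barely distinguish it, so a match will not exclude it.

I would write down that each batch's main deconvoluted mass will match the reference within instrumental accuracy, roughly 1 Da at about 15.8 kDa, corresponding to the reduced, metal-free, 153-residue chain with its leader removed.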